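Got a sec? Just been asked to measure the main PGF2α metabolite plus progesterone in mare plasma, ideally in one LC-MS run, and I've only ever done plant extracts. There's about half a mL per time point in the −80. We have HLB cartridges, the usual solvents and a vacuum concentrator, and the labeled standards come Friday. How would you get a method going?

I'd use one HLB extraction and a C18 run with polarity switching, negative for the metabolite (PGFM) and positive for progesterone. Optimize around PGFM, since its baseline is typically tens of pg/mL, while luteal progesterone is several ng/mL.

On Friday, tune with labeled and unlabeled standards. Start with m/z 353 to 113 and 183 for PGFM, and 315 to 97 and 109 for progesterone. Try a 2.1 × 100 mm column at 40 °C and 0.3 mL/min, running 25 to 95% acetonitrile over eight minutes. Use 0.02% acetic acid, which usually gives better negative ion signal than formic.

The big difference from plants is protein, which binds both analytes. Take 200 µL of plasma, leaving enough for a repeat, and equilibrate with internal standards for 15 minutes (about 100 pg for PGFM and 500 pg for progesterone). Add 600 µL of cold methanol, spin, and dilute the supernatant to 6 mL with 0.1% formic acid so PGFM is retained.

Condition a 30 mg cartridge with 1 mL each of methanol and water. Load, wash with 1 mL of 10% methanol, and elute with 1 mL of methanol. Evaporate without heat, redissolve in 20 µL of methanol, add 30 µL of water, and inject 10 µL.

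Calibrate in charcoal-stripped plasma over roughly 20 to 5,000 pg/mL for PGFM and 0.1 to 25 ng/mL for progesterone. Before thawing study samples, spike spare mare plasma before and after extraction and compare with neat standards to separate losses from suppression. Check that PGFM resolves from PGF2α, which has the same mass, and aim for QCs within 15%.

If recovery is low, bound analytes may be going down with the protein pellet. On spare plasma, test whether digesting before the methanol helps: add 4 µL each of 20 mg/mL proteinase K and 0.25 M CaCl2, and shake for 15 minutes at 37 °C.

If PGFM is suppressed, try ethyl acetate extraction of acidified plasma. If baseline levels remain out of reach, use a PGFM immunoassay validated for horses. Order the spare plasma, stripped plasma and any missing unlabeled standards today.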